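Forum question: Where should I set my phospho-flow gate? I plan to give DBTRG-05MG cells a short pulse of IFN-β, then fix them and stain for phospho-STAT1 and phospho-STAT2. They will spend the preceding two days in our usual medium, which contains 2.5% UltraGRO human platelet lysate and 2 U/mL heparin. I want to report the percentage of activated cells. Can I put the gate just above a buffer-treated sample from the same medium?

Best answer: That sample won't be at rest. In this line, your medium raises STAT1, STAT2 and IRF3 phosphorylation with no stimulus added, even at 2.5% lysate. The lysate is probably setting off a type I interferon response. A gate drawn on those cells defines their existing activation as negative. Use 10% fetal bovine serum (FBS), without lysate or heparin, for both buffer and IFN-β samples, since it gives a lower baseline. Thaw cells that have never seen lysate, or check your switched stock against such cells, and set the gate on the FBS control.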